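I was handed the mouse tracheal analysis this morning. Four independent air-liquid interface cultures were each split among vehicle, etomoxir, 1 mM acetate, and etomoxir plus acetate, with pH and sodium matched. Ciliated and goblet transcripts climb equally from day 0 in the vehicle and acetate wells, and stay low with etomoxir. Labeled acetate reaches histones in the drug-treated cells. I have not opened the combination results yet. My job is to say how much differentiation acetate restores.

A hurried rescue figure would wrongly count against acetyl-CoA shortage if the supplement were itself holding differentiation back. That can happen in airway cultures with 5 mM acetate or citrate, even at matched pH, possibly through feedback on fatty acid oxidation. Evidence for it is thin and labs' experiences differ, so the place to check is our own acetate wells.

They induced both sets of markers just as vehicle did. At our dose, then, there is no suppression to hide a rescue. The histone label also tells me that acetate reaches the pool I care about. I can do the ordinary analysis, with no need for a titration.

For each marker, I will take mean log expression and calculate (B − I)/(V − I), where B is the combination, I is etomoxir, and V is vehicle. I will show the spread across the four cultures too. A value near one supports a shortage, while a value near zero means this dose really does not restore differentiation. I will open the remaining results and report them that way.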